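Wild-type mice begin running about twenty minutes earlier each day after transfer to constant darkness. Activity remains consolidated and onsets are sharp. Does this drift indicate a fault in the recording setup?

No, that is normal free-running behavior. Without light cues, mice follow their internal clock, which usually runs slightly shorter than 24 hours. Starting twenty minutes earlier each day means a period of about 23.7 hours, right in the expected range for C57BL/6 mice. The sharp onsets and consolidated activity indicate healthy rhythms and a good recording.

Keep recording for two to three weeks in darkness. Leave out the first two or three days, when the rhythm may still be settling, then fit a line through at least ten consecutive onsets to estimate each animal's period. A chi-square periodogram over the same days makes a useful cross-check. On a double-plotted actogram, you should see the onsets sloping steadily to the left.

Do welfare checks at irregular times, using infrared viewers or very dim red light, and log cage changes because they can shift onsets. An outside timing cue would be worth looking for only if the mice stopped drifting and locked onto exactly 24 hours.

If you plan light pulses or tissue collection, schedule them from each mouse's predicted activity onset, defined as circadian time 12. After nine days, your animals will already be about three hours ahead of the old lighting schedule, so going by the wall clock would put you at the wrong phase.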